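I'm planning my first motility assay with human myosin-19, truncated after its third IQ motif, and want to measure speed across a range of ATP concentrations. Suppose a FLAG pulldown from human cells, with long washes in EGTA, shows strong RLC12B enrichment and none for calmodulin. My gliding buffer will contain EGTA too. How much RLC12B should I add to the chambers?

Add none, and put in 4 µM calmodulin instead. Matching the buffers seems logical, but this motor needs calmodulin for full speed in EGTA even though a heavily washed EGTA pulldown doesn't enrich it. The likely explanation is that calmodulin binds weakly and is lost in the washes, while RLC12B holds on to the middle IQ motif.

With no free light chain, expect most filaments not to glide. RLC12B alone gets them moving uniformly with hardly any gain in speed, so your whole ATP curve could look respectable while describing an underactive motor. Calmodulin gives uniform movement at around threefold the speed. Including 1 µM RLC12B alongside it takes away almost a third of that.

To see both partners on beads, run a 1 mM calcium pulldown next to a 1 mM EGTA one, each with an IQ-deletion control, and keep whatever either enriches. Don't carry the calcium into your chambers, where it slows gliding.

Make the motor by coexpressing both chains in insect cells, purify it with calmodulin present, and titrate ATP in EGTA with calmodulin as the sole supplement.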